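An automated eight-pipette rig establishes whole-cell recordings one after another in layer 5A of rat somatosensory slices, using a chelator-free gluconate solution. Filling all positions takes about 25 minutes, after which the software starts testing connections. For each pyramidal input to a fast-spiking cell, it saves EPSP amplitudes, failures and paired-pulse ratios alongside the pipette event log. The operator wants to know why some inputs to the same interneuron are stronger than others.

At time t, a pyramidal cell opened at time b has been dialysed for t − b. Its EPSP is therefore A × g(t − b), where A is initial strength. Here g climbs from 1 to nearly 2 over 20–30 minutes, apparently through increased release, so earlier-patched inputs look stronger. Comparing inputs at equal t − b cancels a shared g.

Replacing the pyramidal cell should reset g, whereas replacing the interneuron should not. Test each separately after 45 minutes, because evidence is sparse and g is connection-specific, staying flat in layer 2/3.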